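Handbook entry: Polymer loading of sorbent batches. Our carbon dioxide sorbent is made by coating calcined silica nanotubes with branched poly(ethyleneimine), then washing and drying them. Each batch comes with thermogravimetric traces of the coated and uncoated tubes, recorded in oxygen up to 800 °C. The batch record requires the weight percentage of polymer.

Taking the raw loss as polymer would wrongly include water, but the ordinary blank correction is enough here. That correction fails when a support burns with its coating, as polyamine-coated oxidized carbon nanotubes apparently do. These tubes are silica, which cannot burn.

1. Normalize both traces to dry mass, so that moisture is excluded.
2. Read each fractional loss, L, at 800 °C, where the polymer has burned away.
3. Record polymer wt% = 100 × (L_coated − L_bare)/(1 − L_bare), which allows for the silica's own small loss.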